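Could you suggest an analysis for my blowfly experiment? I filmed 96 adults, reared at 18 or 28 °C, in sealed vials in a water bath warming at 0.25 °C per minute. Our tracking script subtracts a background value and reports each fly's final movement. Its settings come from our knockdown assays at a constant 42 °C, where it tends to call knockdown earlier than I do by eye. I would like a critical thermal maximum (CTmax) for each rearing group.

The tempting route is to keep the settings, read the temperature at final movement, and call the result conservative. On this ramp, however, overestimation is likelier.

Missed twitches make endpoints early, but one bubble detected after coma makes an endpoint late. Warming water probably produces artifacts that your static threshold lets through. Temperature error equals ramp rate times timing error, so a detection eight minutes late would add 2 °C. The evidence is narrow and the cause inferred, so measure your own bias.

1. Film dead blowflies through the entire ramp and use their maximum signal per 15-second bin as the threshold.
2. Bin live activity identically, subtract the threshold, and set negatives to zero.
3. Plot activity against measured temperature. Watch the footage wherever an endpoint falls well after activity collapses.
4. Hand-score flies from both rearing groups in both assays. Calculate automated minus manual values, and test method and method-by-rearing effects within each assay.
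5. Compare last midline crossing and total distance, which can reveal acclimation that final movement misses.

Until then, treat your CTmax values as relative and possibly high.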